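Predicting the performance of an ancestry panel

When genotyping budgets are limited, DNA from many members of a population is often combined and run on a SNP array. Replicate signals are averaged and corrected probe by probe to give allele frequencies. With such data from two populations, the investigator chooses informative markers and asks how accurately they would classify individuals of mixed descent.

Taken at face value, pooled frequencies can promise too much. Noise, and probably undetected rare alleles, can raise Fst by something like a tenth, even with excellent calibration correlations. Withheld pools are equally affected. Evidence on the size is thin, so measure it locally.

Type one set of samples singly and pooled, ideally outside the calibration set. Compare the two Fst values against a common reference, both genome-wide and for the panel.

Next, convert pooled values of 0 and 1 to ε and 1 − ε, using 0.025 until the true frequencies of missed alleles suggest a better ε. In every population with pooled data, replace each frequency f with the first Beta(kf, k(1 − f)) draw lying closer to the opposite population. Begin at k = 200 and decrease it until simulated parental Fst falls by at least the panel's measured excess.

Estimate power from these frequencies, then repeat with populations uninvolved in marker selection. The shifted values are deliberately conservative, and the approach has been checked only with simulated hybrids.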